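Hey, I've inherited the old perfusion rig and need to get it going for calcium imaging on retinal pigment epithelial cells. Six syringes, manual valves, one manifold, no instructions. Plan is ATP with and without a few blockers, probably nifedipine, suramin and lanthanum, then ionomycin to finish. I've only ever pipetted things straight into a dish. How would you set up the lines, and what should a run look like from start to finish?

I'd run it by gravity, with lines for buffer, ATP, blocker, blocker plus ATP, a spare and ionomycin. Test one blocker per coverslip. Start with 100 µM ATP, 10 µM nifedipine (protected from light), 100 µM suramin and 100 µM lanthanum. Use HEPES saline without phosphate or bicarbonate, which precipitate lanthanum, and match DMSO throughout.

1. Replace old tubing, flush with water and check for leaks.
2. Prime every line without bubbles, buffer last. Adjust heights to give 1 to 2 mL/min each, with suction opposite the inlet.
3. Time the exchange with dye, aiming for under 15 seconds.
4. Mount the cells, perfuse for five minutes, then record two minutes of baseline, imaging every one to two seconds.
5. Apply ATP for 30 seconds and wash for ten minutes.
6. Give blocker for five minutes (ten or more for suramin), then blocker plus ATP for 30 seconds. Record throughout, because nifedipine itself raises calcium in some cell types, which would confound the ATP comparison.
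7. Wash and repeat ATP, though recovery may be incomplete.
8. Finish with 5 µM ionomycin.

Before using nifedipine, check that your culture has working L-type channels with 50 mM KCl (replacing equimolar NaCl) in the spare line. If cells respond only to ATP, nifedipine adds little.

ATP responses desensitise, so compare the ratio of second to first peaks against vehicle coverslips with identical timing. Switch between two buffer lines once to check for flow artefacts.

Ionomycin sticks to tubing, so rinse the manifold and chamber with ethanol, then water, between coverslips. Pipetting it directly into the chamber saves cleaning the lines.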